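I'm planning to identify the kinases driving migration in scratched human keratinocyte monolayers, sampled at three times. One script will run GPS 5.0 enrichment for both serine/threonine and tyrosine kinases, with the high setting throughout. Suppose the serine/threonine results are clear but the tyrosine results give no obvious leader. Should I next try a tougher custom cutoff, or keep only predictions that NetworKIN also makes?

Both options assume that ambiguity comes from marginal entries, so that pruning will cure it. Sometimes the strongest entries are the ambiguous ones, claimed by every category, and pruning removes the only evidence that could separate the contenders.

Your tyrosine models may be in that position, possibly because much-studied sites score well for many of them. Further pruning could cost you data while leaving the tie intact, and you might conclude that no particular kinase drives migration.

The two classes behave oppositely in GPS 5.0. Serine/threonine sets separate as you tighten, whereas tyrosine sets overlap more at a 4% false-positive rate than at 15%, even between distant families. Give them separate settings, leaving serine/threonine at high (2%) and restarting tyrosine at low (15%). Skip the consensus filter, because predictors agree poorly even about the same kinase.

To confirm the choice, compare tyrosine sets at 15%, 9% and 4%, counting kinases whose intersection with another is at least half their union. Look for study bias by plotting kinases per site at 4% against database listings. Use the cutoff with the fewest such kinases and enough sites, and interpret any that remain entangled as a group.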